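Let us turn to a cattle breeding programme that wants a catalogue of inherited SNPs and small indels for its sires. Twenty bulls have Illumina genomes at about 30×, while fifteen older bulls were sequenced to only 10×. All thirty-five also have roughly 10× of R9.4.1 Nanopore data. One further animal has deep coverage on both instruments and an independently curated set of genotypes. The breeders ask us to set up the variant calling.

The biggest decision is to treat these two groups differently. You might expect a neural caller to ignore unhelpful reads. But a few noisy long reads offer poorly supported candidates and contradictory indels in repeats, and that confuses it even when it was trained on the same depths. For the well-covered bulls, using everything could make about three times as many mistakes.

Begin by measuring each platform's depth in every bull. Your baseline is the better single-platform callset, which here will probably be Illumina.

Next, let depth guide the choice. Below about 15× Illumina, evidence is scarce enough that even shallow Nanopore helps, so call the older bulls jointly. Call the other twenty from short reads alone. For an overall benefit, 20× Illumina needs about 20× Nanopore, and 30× needs about 30×. At 50× Illumina, expect no benefit.

Then ask which variants the breeders need. Once Illumina exceeds roughly 15×, favour it alone for genome-wide indels, even when deeper Nanopore improves SNPs. Duplicated and poorly mappable regions are the exception. With 30× of each, errors in duplications may fall by about half, but you cannot assume that at 10×. Stitching callsets together by region or variant type would need its own validation.

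Finally, test the decision. These approximate cutoffs rest on narrow human evidence, laboratories disagree, and cattle, newer chemistries or other callers may behave differently. Keep the curated animal out of training and downsample it to each group's depths. Make Illumina, Nanopore and joint calls. Score SNPs and indels separately, both genome-wide and inside homopolymers, tandem repeats and duplications. Now compute the error ratio, (1 − joint F1)/(1 − baseline F1). A value of two means you doubled the error. Accept joint calling for a group only when the value is below one for the variants that matter.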